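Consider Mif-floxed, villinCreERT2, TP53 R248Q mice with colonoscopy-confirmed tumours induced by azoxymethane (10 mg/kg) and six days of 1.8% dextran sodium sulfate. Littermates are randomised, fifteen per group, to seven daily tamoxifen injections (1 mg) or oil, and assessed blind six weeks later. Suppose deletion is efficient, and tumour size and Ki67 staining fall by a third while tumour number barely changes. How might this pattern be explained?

Let's draw the timeline first. Azoxymethane creates the mutations, colitis promotes their outgrowth, and colonoscopy confirms tumours before we give any tamoxifen. Tumour number is therefore largely settled before Mif is deleted. To lower it appreciably, we would have to make established lesions disappear, whereas lowering size only requires them to grow more slowly. Ki67 falling alongside size fits that slowing.

Now, oil doesn't control for tamoxifen itself or for activated Cre, and both can disturb intestinal epithelium. Could they produce our result? A week of treatment might cause a brief growth pause and leave tumours somewhat smaller. But we are looking five to six weeks later, when the drug has largely cleared and Cre is no longer being driven into the nucleus. Ki67 reports proliferation at collection, so that passing insult would have to keep suppressing it by a third, which is unlikely. Tamoxifen-treated Cre-positive mice with unfloxed Mif would measure any remaining contribution, but the permanent deletion explains a lasting effect much better.

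We might also wonder whether tumours persist because they escaped recombination. That would require many to be dominated by undeleted cells, which conflicts with efficient deletion. Besides, slowed tumours still get counted, so we have no need to invoke escape.

Our best explanation is that epithelial MIF supports the continued growth of established tumours but is not essential for their persistence over these six weeks. Plausibly, losing it weakens CD74-linked ERK and AKT signalling, or reduces macrophage recruitment and blood vessel support, although these measurements don't distinguish those routes. Stromal and immune cells still make MIF, and the tumours keep their oncogenic drivers, so a partial effect makes sense. The unchanged number tells us nothing about whether MIF matters for initiation, because we removed it after that stage.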